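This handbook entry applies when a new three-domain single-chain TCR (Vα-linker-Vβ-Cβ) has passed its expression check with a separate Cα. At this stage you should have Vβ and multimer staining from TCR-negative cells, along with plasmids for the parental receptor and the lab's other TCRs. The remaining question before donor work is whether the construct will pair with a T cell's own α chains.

The usual check adds α alone, which overstates mispairing because almost any unpartnered α rescues surface expression.

1. Silence the construct with a CDR3α point mutation. Verify expression without multimer binding when Cα is supplied, so that later binding is interpretable.
2. Add intact parental α, because restored binding identifies Vα replacement.
3. Add Cα and a nonparental full-length β from another Vβ family, because both kinds of competitor exist in engineered T cells.
4. Consider rejection only if binding remains reproducibly above the silenced-plus-Cα background, since uncontested pairing may disappear in use.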